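An RNA sequencing analyst naturally assumes that doubling a sample's total reads doubles every gene's count. Many genes depart from that proportion, so applying one scaling factor leaves them with trends against library size. Unrelated genes that share such a trend can then appear correlated.

A physiologist may equally trust the unlit side of a mouse ear as a control for repeated ultraviolet exposure. For unknown reasons, its deep pigment declines while that of the lit side increases, so the contrast overstates the darkening. The mechanisms differ, but both workers rely on a reference whose behaviour they have only assumed.

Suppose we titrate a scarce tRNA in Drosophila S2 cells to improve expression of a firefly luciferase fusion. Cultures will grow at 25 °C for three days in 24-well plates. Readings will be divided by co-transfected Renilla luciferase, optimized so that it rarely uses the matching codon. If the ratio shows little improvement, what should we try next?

Renilla serves as the scaling factor and, like the unlit skin, is merely presumed to escape treatment. It draws on the same tRNAs as the fusion. If both benefit, the ratio will conceal the improvement, and moving to another tRNA would discard one that works.

A scarce tRNA can stimulate an optimized reporter almost devoid of its codon, as tRNA-Thr(UGU) does for GFP in HEK293 cells. For Renilla in fly cells, that is grounds for a check. Repeat the titration in independent transfections, adding a Renilla-only series. Normalize each luciferase to total lysate protein and then to its zero-dose value. A neutral Renilla should give a flat line. If it rises, count it as an outcome and judge the fusion per total protein.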